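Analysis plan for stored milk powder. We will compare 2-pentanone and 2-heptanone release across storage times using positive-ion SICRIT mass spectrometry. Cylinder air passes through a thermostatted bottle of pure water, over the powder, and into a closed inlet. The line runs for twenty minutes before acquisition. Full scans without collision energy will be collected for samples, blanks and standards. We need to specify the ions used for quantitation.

We will quantify MH⁺ at m/z 87 and 115 in the usual way. These ions can vanish when the carrier holds only a few ppm of water, because an m/z 29 reagent, probably N₂H⁺, then transfers protons energetically enough to fragment them. Our air passes through water before reaching the source, so protonation will come from hydronium and its hydrates and will be gentle. No fragment-based assignment is needed. We will subtract blanks, monitor the hydrates at 105 and 133, and convert peak areas using standards measured at the same flow and bottle temperature.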